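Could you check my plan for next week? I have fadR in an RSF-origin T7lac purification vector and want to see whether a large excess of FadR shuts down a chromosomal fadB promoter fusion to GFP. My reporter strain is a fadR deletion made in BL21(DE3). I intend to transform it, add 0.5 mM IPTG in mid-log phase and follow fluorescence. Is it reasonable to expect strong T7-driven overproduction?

Your strain carries DE3, so IPTG will induce T7 RNA polymerase, and strong overproduction is the right expectation. In hosts lacking that polymerase, people can overlook the modest, adjustable expression that a high-copy T7lac plasmid may still give, and a low-dose pilot is worthwhile before recloning. That question does not arise here. Induce as planned, confirm soluble FadR on a gel, and treat an empty-vector culture identically. Track growth as well as fluorescence, because heavy expression can slow the cells and existing GFP will linger after repression begins.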